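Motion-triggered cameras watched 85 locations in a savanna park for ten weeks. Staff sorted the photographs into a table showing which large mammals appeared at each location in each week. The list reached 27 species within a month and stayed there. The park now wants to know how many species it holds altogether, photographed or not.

Most analysts would run an augmented occupancy model in JAGS with Beta(0.001, 1) inclusion and await convergence, possibly in vain.

With weekly detection p, an occupied location yields photographs with probability d = 1 − (1 − p)^10. With occupancy ψ, a species therefore escapes every camera with probability (1 − ψd)^85. Average this over pilot community distributions.

Values near zero bring the worst richness R-hat, above 1.5 and sometimes infinite, because inclusion indicators rarely switch. Disperse their starting values, compare richness traces, assess hyperparameters separately and report sticking. Large values generally bring better mixing but wide, often inflated estimates.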